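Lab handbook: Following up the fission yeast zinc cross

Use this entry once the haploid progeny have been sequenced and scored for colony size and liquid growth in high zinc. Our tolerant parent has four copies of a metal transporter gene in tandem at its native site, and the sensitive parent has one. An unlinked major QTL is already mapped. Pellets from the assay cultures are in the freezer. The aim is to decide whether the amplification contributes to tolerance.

1. Count copies in every phenotyped isolate, preferably by qPCR on its assay pellet, normalized to a single-copy gene and the sensitive parent. Never skip this step, because arrays can resize between unchanged markers and hide an effect from the scan.

2. Plot counts by flanking haplotype, since this array's stability is untested. The gap between class means, divided by three, is the fraction of a linear effect that markers retain.

3. Tabulate counts against major-QTL genotype, because sparse combinations limit what you can conclude.

4. Regress each readout on copies within each major-QTL genotype, and report slopes with confidence intervals. Pooling can bury an effect confined to one background. Refit with counts as categories to reveal saturation.

5. Repeat among isolates with the tolerant parent's flanks, so that linked variants are not mistaken for dosage.

6. Verify with otherwise identical clones in the responsive background, recounting during the assay. Include a one-copy clone, because higher counts may all lie on a plateau.

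7. Record "little effect" only if these tests exclude a meaningful one, since a flat scan alone cannot.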